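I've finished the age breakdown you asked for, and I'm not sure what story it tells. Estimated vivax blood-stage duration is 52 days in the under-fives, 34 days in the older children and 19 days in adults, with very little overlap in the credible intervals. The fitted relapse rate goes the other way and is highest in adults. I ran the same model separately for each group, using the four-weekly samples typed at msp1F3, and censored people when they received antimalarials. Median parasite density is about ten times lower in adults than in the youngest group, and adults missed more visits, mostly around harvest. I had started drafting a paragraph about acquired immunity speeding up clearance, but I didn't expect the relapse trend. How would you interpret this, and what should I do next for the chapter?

My best bet is that much of both trends comes from poorer detection in adults. At tenfold lower density, a continuing infection often dips below the detection limit, and the model can read each gap as clearance followed by relapse. That shortens duration and raises the relapse rate together. Immunity may also speed clearance, but these fits can't establish it, so hold that paragraph.

Such splitting can happen even with good detection, because persistence and same-allele relapse look alike at msp1F3. All three durations may therefore be too short, however narrow their intervals.

I would work in this order:

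1. Check that missed visits are coded as missing. If they count as negatives, they create false clearances, mostly in adults. Refit using good attenders as a check.

2. Look at how detection is handled. If it is fixed or assumed perfect, estimate it by age, informed by density. If it is already estimated, plot its joint posterior with duration and relapse rate. Nineteen days is shorter than your sampling interval, so that estimate leans heavily on assumptions.

3. Run the most telling test, which is to simulate all ages with identical duration and relapse rates, apply realistic detection, attendance and treatment for each, and refit. If your gradients reappear, the design and model alone can produce them. Include true durations several times your estimates. Unless you recover those, report your durations as probable lower bounds and your relapse rates as probably overstated.

4. Check the censoring. Treatment follows symptoms and density, so it probably removes different infections in children and adults. Compare the proportions censored, and see whether the trend holds in people who were never treated.

5. Repeat the analysis with rarer msp1F3 alleles. Separate infections sharing a common allele can look like one long infection, inflating duration in whichever group carries the most clones.

If you have stored DNA, run triplicate qPCR on negatives that fall between two matching positives. Finding parasites, especially in adults, would directly support missed persistence.

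For the chapter, fit one model with age-specific detection, and test whether age-specific clearance adds anything. If it does, and simulations show that the model can separate clearance from relapse, your immunity argument has real support. Otherwise, you can write: "Detectable episodes were shorter and recurred more often in adults, consistent with immune control of parasite density, although faster clearance could not be distinguished from reduced detection."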